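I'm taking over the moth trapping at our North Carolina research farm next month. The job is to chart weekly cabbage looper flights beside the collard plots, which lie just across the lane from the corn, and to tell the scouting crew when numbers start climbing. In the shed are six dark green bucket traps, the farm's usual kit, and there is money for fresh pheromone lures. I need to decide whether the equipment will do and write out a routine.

The dark plastic gives me a moment's pause. Corn earworm males use vision to find a pheromone trap, and along corn and sorghum edges in this state, a wire cone wrapped in white cheesecloth catches more of them than a bare one. For that species, I'd also pick a green, yellow and white bucket over an all-green one.

But my target is cabbage looper, which favors darker traps. The corn across the lane doesn't change which moth I'm baiting for. Brightening these buckets would take time and could lower my catch, so what's in the shed suits the job.

That leaves the ordinary routine.

1. I'll clean the buckets, look for cracks, and confirm that the lids and funnels are secure.

2. I'll order cabbage looper lures from a single lot, store the spares sealed in the freezer, and handle them with gloves.

3. I'll hang the traps along the collard edges at a uniform height, following the supplier's directions on spacing and on retaining the catch. Each position gets a number, and I'll keep leaves clear of the openings.

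4. I'll empty them on the same two days every week. Related loopers can turn up in these traps, so I'll check the identifications before counting.

5. I'll change lures at the interval on the package and log the dates, in case a fresh lure coincides with a jump in numbers.

6. Each week, I'll divide the total males by the number of trap-nights, leaving out any trap that has fallen. Six traps running for seven nights make 42 trap-nights.

7. I'll plot that rate and alert the crew when it rises, so that they can search the leaves for eggs and small larvae.

I'll order the lures today and put the six dark green traps out unchanged.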